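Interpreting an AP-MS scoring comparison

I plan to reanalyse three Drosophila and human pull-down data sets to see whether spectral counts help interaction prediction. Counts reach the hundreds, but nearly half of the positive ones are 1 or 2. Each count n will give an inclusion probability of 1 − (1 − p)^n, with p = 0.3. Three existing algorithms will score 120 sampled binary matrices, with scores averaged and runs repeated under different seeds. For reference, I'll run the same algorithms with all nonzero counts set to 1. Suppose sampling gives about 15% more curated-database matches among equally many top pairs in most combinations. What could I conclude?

Let's start with what sampling does. A count of 1 survives 30% of the time, a count of 2 survives 51%, and a count of 10 survives 97%. We are therefore downweighting the weakest half of the observations, which the binary reference trusts completely. The algorithms, data and list lengths are matched, and 120 draws with repeated seeds should leave little simulation noise.

Could the gain be peculiar to p = 0.3? At 0.2 or 0.5, we would still discount single spectra and retain large counts, so a gradual change in benefit is more likely than its disappearance. At p = 1 we simply recover the reference. Provided we did not tune p against the database, this choice does not undermine the comparison.

Could we just be favouring abundant, well-studied proteins? That may contribute, but single-spectrum detections really are less reproducible, and seeing gains across algorithms and data sets fits a real reduction in noise.

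We can conclude that spectral counts carry useful information that binarisation discards, and that this sampling scheme improves recovery of curated interactions by about 15% in most tested combinations. We have not shown that 0.3 is optimal or that sampling beats a simple count threshold.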